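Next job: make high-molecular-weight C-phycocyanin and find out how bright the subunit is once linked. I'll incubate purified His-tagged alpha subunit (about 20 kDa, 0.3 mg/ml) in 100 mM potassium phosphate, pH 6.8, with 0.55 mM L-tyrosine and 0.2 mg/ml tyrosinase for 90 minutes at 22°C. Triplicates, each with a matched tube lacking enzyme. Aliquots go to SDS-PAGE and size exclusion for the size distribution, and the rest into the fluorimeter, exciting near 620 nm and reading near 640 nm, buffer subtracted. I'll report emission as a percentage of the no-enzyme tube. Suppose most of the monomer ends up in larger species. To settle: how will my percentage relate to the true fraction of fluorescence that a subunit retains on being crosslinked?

Let's write down what each tube holds after 90 minutes. The control has about 15 µM phycocyanin and colourless tyrosine. In the enzyme tube we have linked protein, but also the oxidation products of 550 µM tyrosine, nearly forty molecules per subunit. Tyrosinase turns these into dopaquinone, then dopachrome and melanin-like material, so the tubes differ in much more than crosslinking.

First we follow the light. Dopachrome absorbs mainly near 475 nm, but melanin absorbs broadly, including at both 620 and 640 nm. We have about 0.1 mg/ml of precursor, which could give a rough absorbance of a few tenths per centimetre in the red. In a standard cuvette, an added absorbance of just 0.1 at both wavelengths removes about 20% of the signal, and 0.3 removes half. Subtracting buffer cannot restore that light, and the control suffers no matching loss.

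Then we follow the chemistry. Quinones and pigment can attach to the protein, quenching the bilin at close range or disturbing the pocket that keeps it fluorescent. This can happen whether or not that subunit becomes linked to another. With such an excess of tyrosine we cannot assume it is minor, and neither the gel nor the size distribution separates it from an effect of linkage. The small amount of remaining monomer is unlikely to offset these losses.

Our percentage will therefore most likely underestimate the fluorescence retained on crosslinking itself, possibly by a large margin. We should measure absorbance at both wavelengths and dilute both samples until attenuation is negligible, or isolate the oligomers and compare emission per amount of subunit. Recovery of a fresh phycocyanin spike, read immediately, would check the optical correction. Bound pigment will still quench after dilution or separation, so to assess linkage alone we also need oligomers made without free tyrosine, even if their yield is lower.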